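# Pilot camelina embryo regeneration with pricking and inoculation together

In immature camelina embryos grown without selection, pricking followed by Agrobacterium inoculation gives more than twice as many shoots as pricking alone, and about five times as many as no treatment. Inoculation without pricking gives no increase. Running an uninoculated pilot and discounting it for infection damage therefore underestimates regeneration, so you could reject a usable explant or prepare too little medium. Pilot the full procedure instead.

1. Set up replicate dishes of pricked, inoculated embryos alongside pricked-only controls.
2. Pre-culture for three days, then prick each hypocotyl at three to five positions with a 0.3 mm needle just before inoculation.
3. Inoculate at OD600 0.3, applying a 450 mbar vacuum for three minutes. Co-cultivate for 48 hours at 21°C in darkness. Include 150 µM acetosyringone in both media.
4. Regenerate every group with 150 mg/L Timentin and no hygromycin.
5. Count shoots per starting embryo at ten weeks. Until you have your own counts, allow for roughly three shoots per pricked, inoculated embryo.

Wounded tissue may be responding to the bacteria themselves, but this is not established, and the accompanying media and handling could instead be responsible. Piloting the full procedure works either way.

To separate these explanations, add a pricked, mock-inoculated group with identical media and handling but no bacteria. Trust only differences exceeding dish-to-dish scatter. Credit the bacteria for any gain of live inoculation over the mock, and the media or handling for any gain of the mock over pricking alone. If live inoculation does no better than pricking alone, expect no boost. Plan from the live-inoculated yield in every case.

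The increase is known for line Cam139 with strain LBA4404/pSB1. It is not established for other genotypes, strains, explants or species, so measure it afresh in those. Most Agrobacterium methods reduce regeneration, and discounting remains right for sensitive cultures where that loss is known. If your real protocol has no inoculation, use an uninoculated pilot with the same wounding, media and handling.

Whether the extra shoots give more transgenic plants is not established. Estimate that yield separately, using 50 mg/L hygromycin for two weeks, then 25 mg/L for two weeks. Expect around one transgenic plant per ten embryos, and sometimes half that. Four weeks at 25 mg/L also works, but continuing selection through rooting leaves few or no transgenic plants. Most survivors are not transgenic, so screen each one.

Judge the explant and plan unselected cultures from the pricked, inoculated pilot, and decide how many embryos to transform from the separate estimate under selection.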